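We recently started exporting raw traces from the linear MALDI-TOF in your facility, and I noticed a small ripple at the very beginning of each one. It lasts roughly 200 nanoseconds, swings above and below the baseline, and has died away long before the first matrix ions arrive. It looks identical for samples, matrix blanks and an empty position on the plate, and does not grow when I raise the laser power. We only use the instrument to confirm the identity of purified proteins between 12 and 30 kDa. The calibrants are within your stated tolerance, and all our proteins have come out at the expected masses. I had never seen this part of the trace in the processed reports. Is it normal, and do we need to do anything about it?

Yes, that's normal, and you don't need to do anything about it. The ripple is almost certainly electrical pickup from the high voltage extraction pulse. Switching several kilovolts very quickly couples a little signal into the detector electronics, which ring briefly and then settle.

Your observations fit that well. Ions give a signal in one direction, whereas ringing swings both ways, and something that appears on an empty position and ignores laser power isn't coming from your sample. You haven't seen it in the processed reports because they normally show only the mass range of interest.

It has no bearing on your identifications. Proteins of 12 to 30 kDa typically take tens of microseconds or more to reach the detector, hundreds of times longer than the ripple lasts, and your calibrants confirm that the mass scale is sound.

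If you process the raw traces yourself, just exclude that opening section before baseline correction, noise estimation and peak picking. Keep the original time values when you crop, because resetting the first remaining point to zero would shift your calculated masses.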